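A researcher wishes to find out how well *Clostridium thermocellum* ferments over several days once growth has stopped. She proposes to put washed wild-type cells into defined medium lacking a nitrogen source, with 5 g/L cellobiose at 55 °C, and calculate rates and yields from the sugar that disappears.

**1. Why does it matter that the cells will go without nitrogen for several days?**

The assay will outlast their fermentation. These cells ferment at first, but slow to a stop after about 24 hours, when roughly half the cellobiose is still present. She would be recording a starvation response and treating it as the capacity of non-growing cells. Her design would suit a test lasting a few hours, or a study of nitrogen starvation.

**2. How should she prepare the cultures instead?**

She should make sulfur the limiting nutrient, which ends growth while allowing fermentation to go on. This is recommended practice, rather than the outcome of a matched test of the two methods.

She keeps urea, removes sodium sulfate and reduces cysteine tenfold to 0.01 g/L, avoiding sulfide and other bulk sulfur sources. Since cysteine also serves as the reductant, the medium needs thorough deoxygenation. She washes growing cells anaerobically to remove carried-over sulfur and inoculates at an OD600 of about 0.6 to 0.7, setting up complete-medium and sugar-free controls alongside. The cells double approximately once, and time zero is the point at which OD stops rising.

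**3. How should she calculate and present the results?**

She must measure glucose as well as cellobiose, because cells release it unfermented, particularly at 55 °C. Two glucose molecules account for one cellobiose, so:

Moles fermented = moles of cellobiose consumed − (moles of glucose released ÷ 2)

Dividing this amount by time and biomass gives the specific rate. Dividing each product by it gives the yield, and lactate must be counted as a main product with acetate and ethanol.

An overall average would hide the continuing fall in rate, which is steep at 55 °C and more gradual at 45 to 50 °C. She should present corrected rates for successive intervals and describe them as those of sulfur-limited cells.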